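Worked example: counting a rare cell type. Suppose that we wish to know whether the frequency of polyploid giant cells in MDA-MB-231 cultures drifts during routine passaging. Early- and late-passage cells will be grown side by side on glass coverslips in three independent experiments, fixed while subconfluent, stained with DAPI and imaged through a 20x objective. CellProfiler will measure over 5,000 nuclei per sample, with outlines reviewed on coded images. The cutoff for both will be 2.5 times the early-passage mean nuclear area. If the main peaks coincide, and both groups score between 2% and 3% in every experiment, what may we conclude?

Consider what one of your giant cells goes through. It is trypsinised, pipetted, seeded onto glass and left to attach and spread while its smaller neighbours divide. It might detach reluctantly or settle poorly, and so be underrepresented on the coverslip. However, both passage groups make the same journey side by side. To conceal a real drift, handling would have to remove giants preferentially from one group, by about the amount needed to cancel the difference in all three experiments. That is unlikely. The cell is then fixed where it sits, in a subconfluent culture, with little crowding and no opportunity to change state before imaging.

Only then does its nucleus meet DAPI. Chromatin state can affect binding and brightness, and a brighter nucleus can acquire a slightly wider outline. But you are measuring area, and reaching 2.5 times the mean requires a diameter about 1.6 times that of an average nucleus. Staining differences would shift an edge by perhaps a pixel or two, far short of that. The coincident main peaks and reviewed outlines also argue against any shift in staining or flattening that would make the shared cutoff unfair.

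Finally, a giant cell with several small nuclei may be scored as several ordinary cells, while a modestly polyploid one may fall below the cutoff. This affects the absolute frequency, but would hide drift only if the mix of forms changed substantially, and nothing here suggests that.

You may conclude that the frequency of giant cells, as defined by nuclear area, stayed at about 2–3%, with no appreciable drift over the passages tested. Each sample supplies roughly 100 to 150 such nuclei or more, giving a counting error of about 0.2 percentage points, so a doubling or halving would have been clear. A shift of a few tenths of a point remains possible, and exact ploidy would require a DNA-content measurement.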